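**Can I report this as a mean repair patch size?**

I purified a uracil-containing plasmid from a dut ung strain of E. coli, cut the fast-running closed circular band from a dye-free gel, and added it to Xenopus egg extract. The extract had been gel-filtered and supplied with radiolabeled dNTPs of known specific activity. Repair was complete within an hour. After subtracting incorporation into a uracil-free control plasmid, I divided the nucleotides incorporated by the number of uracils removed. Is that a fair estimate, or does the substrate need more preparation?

**Best answer**

Yes, it is a fair estimate, and your substrate is ready as it is.

Extra preparation matters when people make their plasmid by ligating in a lesion-containing oligonucleotide. Those circles come out relaxed, and in egg extract that can hide most patches longer than two nucleotides. The remedy there is to supercoil half the preparation with DNA gyrase and ATP and assay it beside a mock-treated half.

Your plasmid acquired its uracils inside bacteria, and you collected the fast-running closed form. It was therefore already negatively supercoiled when it entered the extract. There was no in vitro ligation to leave it relaxed, so you have no missing supercoils to restore.

Go ahead with your calculation. The mean patch size is the background-corrected moles of nucleotide incorporated divided by the moles of uracil removed. Average it over independent reactions and give the spread. In the methods, state the extract concentration and describe the substrate as supercoiled plasmid isolated from bacteria, with the mean taken over uracils at many positions.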